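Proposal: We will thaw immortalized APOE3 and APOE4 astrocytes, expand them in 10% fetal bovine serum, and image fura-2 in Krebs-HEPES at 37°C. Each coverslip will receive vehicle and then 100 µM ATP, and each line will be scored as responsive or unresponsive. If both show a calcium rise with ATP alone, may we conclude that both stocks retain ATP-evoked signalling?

Review: The cells change solution shortly before testing, and that can distort a comparison when one group reacts more than the other. Yeast mutants lacking the sugar trehalose, for example, die during routine saline dilution, probably from osmotic shock, which skews survival counts. In these astrocytes, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, concealing a roughly 2.5-fold difference.

To mislead you, however, that shift needs a conclusion that depends on peak size. Yours is a yes or no for each line. Both lines normally respond with or without serum, and a boosted response still demonstrates working ATP signalling.

The conclusion would stand. Use Krebs-HEPES as proposed, record the baseline, and apply vehicle followed by ATP. Report each stock as responsive if its rise clearly exceeds the vehicle trace.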